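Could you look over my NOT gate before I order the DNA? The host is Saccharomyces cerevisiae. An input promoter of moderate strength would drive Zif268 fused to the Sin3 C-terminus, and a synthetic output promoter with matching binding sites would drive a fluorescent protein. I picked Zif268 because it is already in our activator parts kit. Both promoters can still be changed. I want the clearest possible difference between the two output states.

Change the repressor before ordering. Zif268 joined to that Sin3 fragment can all but stop colony growth at moderate expression, even though yeast tolerates Zif268 in a VP16 activator. Could the fusion be silencing genes needed for growth at sites you never meant it to bind? My best guess is yes. TetR fusions let colonies grow normally, and on TetR, Tup1 represses more completely than the Sin3 fragment, which helps your gate. Drive TetR–Tup1 from the input promoter and place tet operators in the output promoter.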